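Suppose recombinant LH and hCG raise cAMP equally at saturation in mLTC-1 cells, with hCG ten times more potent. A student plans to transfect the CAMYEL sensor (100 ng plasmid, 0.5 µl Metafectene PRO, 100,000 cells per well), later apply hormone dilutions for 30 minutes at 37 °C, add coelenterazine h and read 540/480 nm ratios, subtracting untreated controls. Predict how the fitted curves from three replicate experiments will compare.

The two fitted curves should reach about the same maximum, with the hCG curve lying roughly one log unit to the left of the LH curve. The EC50 for hCG should therefore be about a tenth of that for LH, allowing for scatter among three experiments.

CAMYEL places an Epac cAMP-binding region between a luciferase and a yellow fluorescent protein. Binding of cAMP changes its shape and reduces energy transfer, so the 540/480 nm ratio falls as hormone concentration rises. After subtraction of untreated controls, the curves will descend from zero to a shared negative plateau, or ascend if the sign is reversed for plotting. Using a ratio largely cancels differences in cell number and sensor expression between wells.

Could transfection itself distort the comparison? Lipid treatment and cAMP binding by the sensor might modestly alter the size or speed of the response. However, both hormones are tested on the same transfected population and act through the same endogenous receptor, so these effects should apply to both. To change the comparison, transfection would have to favour one hormone over the other, and there is no good reason to expect that from a cytosolic reporter read after 30 minutes of stimulation.

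Provided the dilutions span both plateaus, fitting each experiment separately should give similar maximal responses and a consistent difference in log EC50 of about one, showing equal efficacy and greater potency for hCG.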